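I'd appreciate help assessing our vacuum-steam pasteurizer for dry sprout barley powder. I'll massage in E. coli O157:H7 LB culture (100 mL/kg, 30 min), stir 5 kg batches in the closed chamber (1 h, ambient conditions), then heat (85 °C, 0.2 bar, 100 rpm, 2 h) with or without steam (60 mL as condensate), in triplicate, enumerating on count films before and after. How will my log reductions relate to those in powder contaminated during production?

My count of survivors would simply be cells able to form colonies on a film, so I need to ask what besides the pasteurizer could make that number fall. The inoculum stands out. At 100 mL/kg, each batch receives about 500 mL of water, and an hour of stirring in a closed chamber distributes it without removing it. Powder starting at roughly 5% moisture would reach about 14%, plausibly raising water activity from 0.2–0.3 to around 0.6 or more.

That matters because bacteria die far faster in moist powder than in dry powder. These cells also come fresh from LB, whereas production contaminants have usually dried and persisted in a much more heat-tolerant state. Could the vacuum remove the difference? Water boils near 60 °C at 0.2 bar absolute, so the batch will dry, with some evaporative cooling, but the cells are being heated while that extra water leaves. Much of the kill could happen during this period.

If steam contributed nothing, I could therefore still see large reductions in both arms. The inoculum supplies about eight times as much water as the 60 mL of steam, so the no-steam arm is not a dry-heat control, and the difference between arms may not represent steam's benefit in dry product.

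I also wonder about injured cells failing to grow on selective films. That could add roughly a log of apparent kill, in the same direction, although I expect moisture to matter more.

I expect your log reductions to overstate those in powder contaminated during production, possibly by several logs, especially without steam. I would dry the inoculated powder back to its original measured water activity and equilibrate it for a few days, or use a dried carrier inoculum. Then take the baseline count immediately before heating and include a resuscitation step when counting survivors.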